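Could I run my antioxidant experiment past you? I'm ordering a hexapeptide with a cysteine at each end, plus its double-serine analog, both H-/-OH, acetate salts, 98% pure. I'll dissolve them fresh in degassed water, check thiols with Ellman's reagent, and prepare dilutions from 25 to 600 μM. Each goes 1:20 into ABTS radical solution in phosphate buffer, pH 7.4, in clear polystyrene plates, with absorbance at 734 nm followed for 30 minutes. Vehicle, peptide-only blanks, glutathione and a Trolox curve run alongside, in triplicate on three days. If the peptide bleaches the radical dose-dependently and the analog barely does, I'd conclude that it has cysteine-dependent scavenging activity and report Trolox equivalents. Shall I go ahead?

Absorbance at 734 nm follows the remaining ABTS radical, so I'm asking what besides your cysteines could make it fall. The radical fades somewhat by itself at pH 7.4, but the vehicle wells measure that. A short peptide shouldn't absorb there, and the peptide-only blanks would reveal haze from poor solubility. Acetate is essentially unreactive here and too dilute to shift the buffer.

The free amino terminus or the four internal residues could contribute, especially if they include tyrosine or tryptophan. However, the serine analog shares all of these. If cysteine were irrelevant, both peptides should bleach similarly, and you wouldn't draw your conclusion. At 98% purity, a contaminant is also unlikely to explain activity comparable to glutathione.

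Could real activity be hidden? The terminal cysteines can form a disulfide ring or link peptides together, lowering the available thiol. Fresh solutions in degassed water and the Ellman's check address that, with about two thiols per peptide expected. Oxidation by the radical is simply part of the reaction you want to measure.

The concentrations look sensible too. Your dilution gives about 1.25 to 30 μM peptide against, at a rough estimate, 50 to 90 μM radical in a typical setup. The highest doses may exhaust the color, but the lower ones should provide a usable slope. Thiols can keep reacting after Trolox has finished, so the equivalents depend on reading time, which your 30-minute traces will show. Glutathione provides a suitable comparison for that behavior.

I would go ahead as planned. If the peptide bleaches dose-dependently and the analog barely does, cysteine-dependent ABTS scavenging is the reasonable conclusion, and Trolox equivalents are an appropriate way to report it. I'm quite confident that the risk of a misleading result is low, because your controls already cover the plausible alternatives.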